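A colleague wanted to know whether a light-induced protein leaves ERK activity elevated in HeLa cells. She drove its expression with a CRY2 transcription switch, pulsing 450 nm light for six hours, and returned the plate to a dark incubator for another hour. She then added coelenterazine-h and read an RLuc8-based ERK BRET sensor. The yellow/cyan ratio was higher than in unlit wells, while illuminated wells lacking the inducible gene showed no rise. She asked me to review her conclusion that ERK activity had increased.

Most people would subtract the background from each channel, divide yellow by cyan, and compare induced wells with their controls. That is the right analysis for this plate.

Blue stimulation causes trouble when light near 440 nm reaches cells containing RLuc8 and coelenterazine-h shortly before a reading. Cyan emission dips, which lifts the ratio and imitates sensor activation for up to about two minutes. An experiment that follows the first moments after a flash therefore calls for a brief 490 nm pulse.

Her cells, however, spent an hour in darkness before she added substrate and measured them. The coelenterazine-h never saw the stimulus, and the wait was far longer than the dimming lasts. She has no reason to change wavelength or discard early readings, and 450 nm suits CRY2 well.

She should calculate each well's ratio, average the replicate wells, and report the difference from controls with its uncertainty across independent experiments. Her reading of the higher ratio as increased ERK activity stands.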